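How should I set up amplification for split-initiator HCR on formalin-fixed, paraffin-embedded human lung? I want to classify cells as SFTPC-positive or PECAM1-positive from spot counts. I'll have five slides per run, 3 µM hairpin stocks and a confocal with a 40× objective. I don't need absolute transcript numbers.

You need strong amplification against a glowing background, and will then treat every dot as evidence. Driving an amplifier with both long incubation and abundant reagent gives brightness, but also favours signal that owes nothing to the target.

With HCR, the standard 60 nM left overnight can do this, probably through hairpins adhering or self-starting, so negative cells get called positive. Stopping early dims the real spots too.

Concentration is the other thing you can adjust. Start at 6 nM overnight, which on limited evidence gives less nonspecific signal and spots adequate for classification. Heat each of the four hairpins separately at 95 °C for 90 seconds, and cool for 30 minutes in darkness. Add 1 µL of each to 496 µL of amplification buffer, apply 100 µL per slide, and leave under coverslips for 12 to 16 hours in the dark at room temperature. On the first run, include 20 and 60 nM, with no-probe controls at all three levels, and keep the lowest that preserves your known positives.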